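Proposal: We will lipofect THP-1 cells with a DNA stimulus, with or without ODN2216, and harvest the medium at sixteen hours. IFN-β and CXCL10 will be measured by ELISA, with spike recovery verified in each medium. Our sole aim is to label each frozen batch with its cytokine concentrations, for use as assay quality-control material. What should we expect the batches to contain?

Review: Interference from leftover DNA would be the natural objection, but the recovery checks cover it.

Two proteins from a treated culture often get read as a report on the cells, with the unchanged one vouching for their health. That goes wrong when it is exempt from a general loss of synthesis. Transfected G-rich DNA can shut down monocyte translation and silence interferon while CXCL10 escapes, and it may well do so here.

The error, however, requires an inference about the cells. You will only state what is in a tube, and a concentration is equally true whether the producers were thriving or dying.

Expect much less IFN-β and probably similar CXCL10 in the ODN2216 batches, though oligonucleotide lots vary. Proceed as written: clarify the medium, measure both cytokines against standard curves and label the aliquots. Translation measurements would change none of those labels.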